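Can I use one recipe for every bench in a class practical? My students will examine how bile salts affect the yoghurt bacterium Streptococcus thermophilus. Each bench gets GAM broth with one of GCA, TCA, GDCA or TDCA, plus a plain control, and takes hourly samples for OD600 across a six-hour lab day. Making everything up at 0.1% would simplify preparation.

Make one exception and give the GDCA (glycodeoxycholic acid) bench 0.05%. With 0.1%, their GAM cultures could slowly gel, ending sampling partway through class, whereas half that amount should stay fluid for the session. The other three work at 0.1%, even TDCA, which is built on the same bile acid as GDCA. The gelling is not well studied, so try your own broth beforehand, with and without the bacterium. Check hourly for six hours that everything pipettes, and reduce and retest any concentration that thickens.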